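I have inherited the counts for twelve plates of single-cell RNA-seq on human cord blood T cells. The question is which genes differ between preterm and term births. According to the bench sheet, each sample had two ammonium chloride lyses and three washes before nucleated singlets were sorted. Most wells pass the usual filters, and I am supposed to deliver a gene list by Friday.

Cord blood is rich in reticulocytes, especially after preterm birth, and that catches my attention. They are full of globin mRNA and can share a droplet with a T cell without changing its DNA signal. A straight comparison might therefore rank carryover as biology. In similarly cleaned mouse blood, about two in five passing wells can carry globin, some heavily. That estimate is tentative and may not transfer, so I will measure ours.

For every well, I will average log(normalised counts per million + 1) across HBA1, HBA2, HBB and the fetal genes HBG1 and HBG2, and note the globin fraction. I will plot the score and individual genes, then divide the score into tiers at any valleys. Without valleys, it stays continuous.

This variable goes into the differential expression model beside birth group. Convincing T cells with enough non-globin reads stay in, since deleting positives could gut the preterm group. Before Friday, I will cross-tabulate tiers with donor, plate, group and cluster, and see whether my hits survive in globin-free wells.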